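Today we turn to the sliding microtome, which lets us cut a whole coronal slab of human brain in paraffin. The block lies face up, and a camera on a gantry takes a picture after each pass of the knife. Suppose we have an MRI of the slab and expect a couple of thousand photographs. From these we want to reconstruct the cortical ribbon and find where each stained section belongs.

Set your lamp a few degrees away from the position that gives a perfect mirror reflection. To find that position, put a broad source and the camera on opposite sides at Brewster's angle, arctan(n) for refractive index n. For this upward-facing wax, that is roughly 57° from vertical. Turn the polarizer to transmit the s-polarized reflection. Now displace only the lamp, and aim it at the block again.

Why spoil the alignment? The exact reflection excludes the buried cortex that an overhead camera would see, but what it shows you is mostly the knife's tracks. Probably the glare from the wax drowns out the tissue. A small displacement restores contrast, and a large one lets you see into the block again.

So photograph one face at several lamp positions, and take the strongest contrast with negligible show-through. Leave the surviving stripes for software. Label gray and white matter only after tightening the clamps, because their brightness can trade places. This guidance rests on limited visual evidence, so confirm your ribbon against stained sections.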